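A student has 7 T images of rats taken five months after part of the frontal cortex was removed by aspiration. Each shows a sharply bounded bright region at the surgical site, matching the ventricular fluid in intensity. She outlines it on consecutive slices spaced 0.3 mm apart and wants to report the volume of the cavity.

**What would a hasty correction get wrong?** Dividing by five would understate the cavity. Roughly fivefold overestimation arises one hour after NMDA, when peak oedema distinguishes successful infusions from failures and vehicle.

**Does that problem apply here?** No. This tissue was aspirated months ago, leaving a fluid-filled space. NeuN is also unnecessary, since its advantage arises where glia conceal neuronal loss from cresyl violet.

**How should she proceed?** She should multiply summed area by 0.3 mm as usual. Agreement between scans and histology varies across labs, so she should check a few outlines against sections.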